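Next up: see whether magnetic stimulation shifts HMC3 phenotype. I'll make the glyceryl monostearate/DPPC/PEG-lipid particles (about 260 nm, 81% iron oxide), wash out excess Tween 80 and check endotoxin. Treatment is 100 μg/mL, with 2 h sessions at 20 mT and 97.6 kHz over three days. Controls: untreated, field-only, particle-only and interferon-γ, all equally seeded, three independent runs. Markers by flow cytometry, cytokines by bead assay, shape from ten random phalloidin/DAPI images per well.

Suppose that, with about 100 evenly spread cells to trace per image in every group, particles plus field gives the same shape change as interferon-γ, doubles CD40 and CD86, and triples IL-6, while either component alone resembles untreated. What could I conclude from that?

The telling detail is that every group still has about 100 evenly spread cells per image. An iron-rich dose with repeated field exposure could plausibly kill microglia, and death can imitate activation: damaged cells change shape, bind antibodies nonspecifically and release material that stimulates their neighbours. But killing on a scale that would explain these results over three days should leave fewer attached cells, gaps, and rounded remnants with condensed nuclei. The wells were seeded equally and the images chosen at random, so roughly 1,000 traceable cells per well, matching the controls, argue strongly against that. A few deaths could go unnoticed, but they would be a poor explanation for a population that stays attached and takes on the same shape as the positive control. Similar cell numbers also mean that the tripled IL-6 reflects greater output per cell.

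The other controls make the attribution straightforward. Field-only wells share any background warming from the coil, and particle-only wells share the lipids, iron load and any residual Tween or endotoxin. Both resemble untreated cells, so the response requires the combination. Shape, surface markers and secreted cytokine are measured by three separate methods and all point the same way.

Provided the pattern holds across the three runs, I can conclude that magnetic stimulation of these particles shifts HMC3 cells towards an activated, pro-inflammatory phenotype, with interferon-γ-like morphology, twice the CD40 and CD86, and three times the IL-6, under conditions where neither particles nor field is sufficient alone.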